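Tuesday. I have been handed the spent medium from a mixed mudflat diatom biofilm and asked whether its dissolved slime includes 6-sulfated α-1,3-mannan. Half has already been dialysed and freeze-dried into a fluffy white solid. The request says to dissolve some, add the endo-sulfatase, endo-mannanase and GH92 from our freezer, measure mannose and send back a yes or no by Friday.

That solid still holds the other polymers, which might stop good enzymes completely. A blank from it would only be inconclusive. I'll run anion exchange first, collect salt steps, find the mannose-rich fractions by acid hydrolysis and desalt those for digestion. I also need an exo-acting mannose-6-sulfate sulfatase, since the three enzymes leave most of the mannose sulfated. I don't know whether biofilm material inhibits them, so before answering no, I'll check that added pure mannan raises the signal as much in my fractions as in buffer.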